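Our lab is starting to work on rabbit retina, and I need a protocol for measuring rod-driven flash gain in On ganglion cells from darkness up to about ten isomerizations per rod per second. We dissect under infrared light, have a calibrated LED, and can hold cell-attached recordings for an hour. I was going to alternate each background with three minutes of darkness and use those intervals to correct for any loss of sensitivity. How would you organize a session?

I would monitor sensitivity on a dim background. In macaque On parasol cells, weak responses are suppressed in darkness, making gain flash-dependent and a little lower than its peak. That suppression appears weaker after light, even without meaningful bleaching, so later dark responses can hide a decline. Three minutes may not reset it. The evidence is limited and comes from macaque, so your plan should include a test in rabbit.

1. In pilot cells, find a dim background where doubling a weak flash doubles the response and repeated blocks agree. Begin near 0.05 isomerizations per rod per second, the working choice in primate.
2. In those pilots, compare dark responses before and after exposure. If they change while gain on the dim background holds, darkness is unsuitable for drift correction.
3. Start each main recording in fresh, fully dark-adapted tissue, and confirm sensitivity against a benchmark established for your cell type.
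4. Gather the entire dark data set now, using several flash strengths.
5. Move directly to your chosen dim background and measure reference gain. Come back to it after each test level, always with the same flash.
6. On test backgrounds, try 10 ms flashes once per second, adjusting their strength for similar, unsaturated responses.
7. Calculate gain by subtracting each trial's preflash baseline and dividing by flash strength. Wait for gain to settle, since maintained firing may keep changing much longer. After bright levels, let reference gain level off too.
8. Discard periods in which the reference stays shifted by more than its trial-to-trial uncertainty.
9. Report gain relative to the reference. Any dark normalization should use only the opening measurement, with its flash strength stated.
10. Fit G = Gmax/(1 + I/I0), where I is background intensity and I0 halves gain. Let Gmax vary, and inspect whether this curve suits rabbit cells.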